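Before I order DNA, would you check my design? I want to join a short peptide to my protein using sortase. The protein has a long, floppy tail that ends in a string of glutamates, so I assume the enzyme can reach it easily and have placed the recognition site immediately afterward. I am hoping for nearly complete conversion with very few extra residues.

Add one glycine between the glutamates and the recognition site. An acidic stretch in that position can hold ligation back even when the tail is easy to reach. With the glycine and a large excess of peptide, expect most of the protein to react in about four hours at room temperature. If yours degrades quickly, a ten-residue glycine-serine spacer can reduce that to around half an hour. These estimates come from little evidence, so check intact masses every 30 minutes at your real peptide concentration and stop once product plateaus.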